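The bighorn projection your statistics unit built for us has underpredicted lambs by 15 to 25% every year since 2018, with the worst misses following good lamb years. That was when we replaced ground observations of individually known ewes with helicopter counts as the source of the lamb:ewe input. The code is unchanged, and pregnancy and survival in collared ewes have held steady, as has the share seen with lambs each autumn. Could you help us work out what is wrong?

The likeliest cause is that "ewe" changed meaning in 2018. Your ground ratio was lambs per known adult ewe, whereas helicopter crews often record a varying share of yearlings of both sexes as ewes, even when they have a yearling column. Those animals rarely or never have lambs, so they dilute the ratio. If the model applies that ratio only to adults, it discounts for nonbreeders twice. A good lamb year produces more yearlings the next year, which explains the timing of your worst misses, while the steady collar data argue against a biological change.

The size fits too. A shortfall of 15 to 25% would arise from about 18 to 33 yearlings counted as ewes per 100 adult ewes. A fixed multiplier would leave the pattern in place, so recalculate each year's ratio as R = lambs / (ewes + all yearlings), which mistaking yearlings for ewes cannot change. Then model female lambs as 0.5 × R × (A + 2Y), where A and Y are the modeled adult and yearling females at the same census as those lambs. The 2 restores the yearling rams a female-only model omits, and does not mean yearlings breed. For example, R = 0.32 with 100 adults and 12 yearling females gives about 20 female lambs instead of 16. This assumes flights encounter both yearling sexes equally. If ground classification shows otherwise, replace 2 with one plus the yearling males per yearling female.

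The quickest test is to rerun 2018 onward in the existing code, using the autumn share of collared ewes with lambs as the input. If the bias disappears, the input is responsible. Then plot each year's helicopter ratio divided by the collar figure against the previous year's lamb crop. Yearling dilution predicts a downward slope. Ask the crew exactly what they record as a ewe, too.

If a steady gap remains after correction, check whether lambs are being missed from the air, or whether flights occur later than the old observations, so that some lamb mortality is counted twice. Classifying the same groups from the ground within a few days of the next flight will measure the first, and aligning the lamb survival interval with the flight date fixes the second.

Meanwhile, apply the collar figure to adults only, pooled across years if the sample is small, and revisit any quotas based on the low projections.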